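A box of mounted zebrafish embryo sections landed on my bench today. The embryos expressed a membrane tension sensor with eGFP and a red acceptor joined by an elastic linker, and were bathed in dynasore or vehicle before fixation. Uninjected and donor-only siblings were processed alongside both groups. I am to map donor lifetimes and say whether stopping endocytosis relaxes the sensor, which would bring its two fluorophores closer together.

Relaxation would shorten the lifetime, but so would leftover dynasore. The compound is broadly fluorescent and may ride through fixation, permeabilisation, borohydride and washes into the mounting medium. Losing up to about two thirds of the apparent eGFP lifetime is plausible. That expectation rests on limited experience with fixed cells, so the siblings must tell me what happens in tissue.

Before subtracting anything, I'll look for green and red haze beside the sections and compare donor-only lifetimes between treatments. Next I'll calculate f = (treated uninjected counts − vehicle uninjected counts)/treated sensor counts, using matched regions. The expected shortening is f(τcell − τdrug), which must be small beside the sensor's response.

It's tempting just to normalise to treated donor-only siblings. However, their expression differs and their donors are unquenched, so their f won't match.

I'll also record red-channel anisotropy with polarised donor excitation. If it climbs while lifetime drops, I'm probably seeing trapped dye. Should drug light dominate, I'll report FRET as unmeasurable and request embryos treated with an inhibitor that passes these checks.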